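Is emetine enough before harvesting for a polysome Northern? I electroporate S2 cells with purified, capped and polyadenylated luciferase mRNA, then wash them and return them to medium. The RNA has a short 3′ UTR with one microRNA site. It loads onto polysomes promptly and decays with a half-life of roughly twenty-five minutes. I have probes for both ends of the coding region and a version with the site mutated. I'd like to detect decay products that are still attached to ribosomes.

Yes, the ordinary emetine harvest suits your experiment.

An extra step is useful when cells make a short-lived reporter from DNA. Fresh transcripts then keep the full-length band dominant, and giving actinomycin D for about one half-life before emetine increases the share of fragments. You delivered finished RNA and washed away the excess. With no reporter being transcribed, the drug would have no supply to cut off and would only add a perturbation.

I would proceed this way.

1. Electroporate the normal and mutant RNAs into parallel cultures, wash, and let translation begin.
2. Use your decay curve to choose a time when loss is evident but plenty of RNA remains. About twenty-five minutes into the decline, you should have half left. By a hundred minutes, you would have only around 6%.
3. Add emetine to 100 µg/mL and incubate for ten minutes so that ribosomes stay on the message.
4. Collect the cells, lyse them on ice in hypotonic buffer plus 0.2% Triton X-100, and load the clarified lysate on a 15–40% sucrose gradient.
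5. Extract and blot each fraction, with a lane of input RNA alongside. Use your two probes separately.
6. Repeat with a five-minute treatment of 2 µg/mL harringtonine in place of emetine. RNA that was being translated should move toward the top of the gradient.

Shortened polysomal RNA that hybridizes to the 3′ probe alone is what you expect from 5′ to 3′ degradation behind ribosomes. If the microRNA is responsible, the mutant should show much less of it. The input lane tells you whether any short species were present before delivery.

Some electroporated RNA may never enter translation, so be cautious about interpreting fragments in the lightest fractions. If the polysomal signal is weak, use more cells, check probe sensitivity, or try a neighbouring harvest time.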